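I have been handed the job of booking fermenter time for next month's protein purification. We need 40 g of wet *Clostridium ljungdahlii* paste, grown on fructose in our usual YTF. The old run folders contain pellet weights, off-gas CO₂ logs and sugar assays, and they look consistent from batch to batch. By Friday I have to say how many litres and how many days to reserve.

Before scaling those pellet weights, I should ask what capped them. Plain YTF runs out of iron for this organism even though the fructose all disappears. I'll look in the logs for a flat CO₂ rate with sugar left, which I mustn't dismiss as acidification.

Then I'll grow one inoculum with and without 8 mg/L ammonium iron(II) sulfate hexahydrate (20 µM). If the plateau vanishes, I'll divide 40 g by the supplemented yield per litre. I might need a third less medium and half the time per run, but those estimates have little replication behind them, so my pilot decides.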